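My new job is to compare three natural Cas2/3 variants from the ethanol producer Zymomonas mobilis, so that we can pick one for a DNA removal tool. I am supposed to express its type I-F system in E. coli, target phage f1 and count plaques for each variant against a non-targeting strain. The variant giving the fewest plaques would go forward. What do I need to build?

I want the best DNA destroyer, but plaques only tell me about protection. Those can come apart: the Aggregatibacter actinomycetemcomitans I-F1 Cascade suppresses M13 plaques in E. coli with no Cas2/3 at all. That isn't established for my system and phage, but covering the possibility costs me one strain. My non-targeting control won't cover it, because it loses binding and degradation together.

So I'll build targeting Cascade plus empty vector, and use Cascade with its own wild-type Cas2/3 as the upper reference. Both go beside the variants in triplicate, with one host, one crRNA and one induction condition. I'll calculate protection as the non-targeting titer divided by each strain's titer. A variant gets credit only for what it adds to Cascade.

If the two references are separated by clearly more than the scatter, I'll rank the variants by that added protection. If they overlap, I'll try transformation with target and non-target pUC19, keep both references, and rank by how far each variant raises the ratio of non-target to target colonies per microgram above Cascade alone.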